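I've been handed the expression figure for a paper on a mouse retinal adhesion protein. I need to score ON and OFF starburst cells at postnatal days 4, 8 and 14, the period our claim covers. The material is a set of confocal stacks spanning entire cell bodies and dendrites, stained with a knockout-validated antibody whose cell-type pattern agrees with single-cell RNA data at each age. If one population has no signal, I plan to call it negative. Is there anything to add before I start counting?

I can start counting. The case that would make me hesitate is Sema6A, where antibody staining can miss protein in OFF starburst cells. Even with a tag, a slice through the middle of a cell can look empty while its dendritic side is positive. Alongside the normal-looking OFF arbors of the LacZ trap, that makes a gene needed by both populations seem selective.

My material already controls the main routes to a false negative. It covers whole cells at the relevant ages, the antibody has been checked against a knockout, and the RNA provides independent agreement. I have no reason to spend months making a tagged mouse for this figure.

Here is how I'll proceed.

1. I'll code the files and choose cells using the starburst marker with the protein channel hidden, so that brightness doesn't influence selection.
2. I'll assign ON cells by their position in the ganglion cell layer and OFF cells by their position in the inner nuclear layer.
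3. I'll set the threshold for a positive cell against the knockout control background and fix that rule before scoring.
4. I'll go through every plane of each selected cell, including the region where dendrites leave the soma, and record where any signal lies.
5. I'll calculate the positive fraction for each population in each mouse, keeping the three ages separate and using mice as replicates.
6. I'll display both populations with identical contrast settings, with the antibody control and RNA results beside them.

The legend will state the ages and the imaging coverage, so readers can see what supports the call. If a population stays at background, I'll report that it has no detectable expression at those ages and finish the figure.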